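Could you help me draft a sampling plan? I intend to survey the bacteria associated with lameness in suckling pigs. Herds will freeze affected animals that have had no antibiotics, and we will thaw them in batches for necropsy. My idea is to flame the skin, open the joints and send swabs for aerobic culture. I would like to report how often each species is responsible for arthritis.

Add 70% alcohol before the flame. In thawed suckling piglets, flaming by itself gives mixed flora from about two swabs in three, which would leave much of your survey hard to interpret. With alcohol first, expect about half as many. It probably removes skin organisms that survive the heat, although practice at sampling may explain part of the improvement.

At each joint, apply the alcohol, flame for 2–4 seconds, cut with a sterile blade and swab the synovial membrane. Record the lesions and keep tissue for histology. Ask the laboratory to report whether growth is pure or mixed, and whether it is sparse, moderate or profuse.

Allow for nearly a third of cultures remaining mixed when you decide how many animals to collect. Remember too that more than half of normal-looking joints in such piglets yield bacteria, so counting isolates won't tell you how often each species causes disease. Base that count on purity, amount and lesions together, and report the ambiguous joints separately.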